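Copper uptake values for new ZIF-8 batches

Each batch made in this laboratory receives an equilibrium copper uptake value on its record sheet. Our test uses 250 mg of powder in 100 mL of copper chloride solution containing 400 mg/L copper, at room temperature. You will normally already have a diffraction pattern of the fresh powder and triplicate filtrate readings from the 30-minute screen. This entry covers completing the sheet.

Enter the late plateau of a full time course. ZIF-8 can release captured copper as it transforms, ending roughly 20–25% below the screening value despite excess powder and tight triplicates. Findings differ between laboratories, so measure any drop yourself.

1. Sample at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, then at 6 and 24 hours, because sparse sampling can miss a peak. Filter at once to end contact.
2. Convert each concentration decrease to uptake with q = (C₀ − Cₜ)V/m, where V is solution volume. Use the starting mass for m, since the solid may change.
3. Graph concentration over time, because a rebound exceeding replicate scatter reveals release.
4. Accept equilibrium only when several successive late points agree within error. Mark any peak as transient, since it overstates lasting uptake.
5. Set aside pseudo-second-order fits if uptake declines, because that model can only rise.
6. Repeat the diffraction, and weigh and digest the residue to balance copper and zinc. This establishes which phase the recorded value describes.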